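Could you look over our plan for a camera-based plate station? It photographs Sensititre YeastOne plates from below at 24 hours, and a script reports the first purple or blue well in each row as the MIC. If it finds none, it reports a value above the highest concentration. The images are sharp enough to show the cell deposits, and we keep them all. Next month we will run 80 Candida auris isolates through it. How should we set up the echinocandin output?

Change what happens when the script finds no purple or blue caspofungin well. Inhibited wild-type C. auris can still metabolize enough dye to turn that whole row pink, just as FKS1 mutants do. A camera measuring hue will confuse them as readily as a person would.

Send each such row to a reviewer, who should compare the deposits with the drug-free well and enter the lowest concentration showing roughly 50% less growth, disregarding hue. Allow an off-scale result only when no well qualifies, and store the endpoint type with the value.

Where caspofungin does change color, keep the first purple or blue well, even if pink returns higher up. Leave micafungin and anidulafungin on color, because growth reading can hide resistance there. Have the script flag either above 0.25 mg/L for FKS1 sequencing.

The growth endpoint is off-label, and both it and this screening cutoff rest on limited experience with reading by eye. Before launch, check your image calls against a magnifying mirror, reference microdilution and known genotypes, including wild types with fully pink rows.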